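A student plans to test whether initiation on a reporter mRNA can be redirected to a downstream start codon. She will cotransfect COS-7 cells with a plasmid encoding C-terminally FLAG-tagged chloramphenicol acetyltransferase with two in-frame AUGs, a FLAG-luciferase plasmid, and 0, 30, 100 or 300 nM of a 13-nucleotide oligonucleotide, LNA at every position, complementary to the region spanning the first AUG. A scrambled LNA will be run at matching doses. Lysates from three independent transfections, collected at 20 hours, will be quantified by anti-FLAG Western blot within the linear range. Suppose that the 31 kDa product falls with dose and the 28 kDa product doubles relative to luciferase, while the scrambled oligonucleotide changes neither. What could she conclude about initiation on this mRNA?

Because the FLAG tag is C-terminal and the two AUGs are in frame, both products carry the same epitope. The 31 kDa band reports initiation at the first AUG, and the 28 kDa band reports initiation at the second. Luciferase corrects for transfection efficiency and general effects on expression, while the scrambled oligonucleotide shows that the response depends on sequence.

The rise in the smaller product is the key observation. Simply inhibiting translation or lowering the amount of mRNA would reduce both bands. Here the short product doubles against an independent standard, so more of it is being made as the long product declines.

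Could the oligonucleotide instead cause the mRNA to be cut, leaving a fragment whose first start codon is the downstream AUG? Antisense-directed cleavage normally relies on RNase H, which needs a stretch of roughly six or more DNA residues paired with the RNA. This oligonucleotide is LNA at every position, so it has no such stretch and does not recruit the enzyme. A single-stranded LNA 13-mer is also too short and too heavily modified to guide Argonaute cleavage. Even if a downstream fragment arose, it would be uncapped, poorly translated and quickly degraded, making it an implausible source of twice as much protein. The oligonucleotide is therefore best understood as a tightly bound steric block.

She can conclude that masking the first AUG suppresses initiation there in a dose-dependent, sequence-specific way and increases initiation at the downstream AUG. The blot does not reveal the route by which ribosomes reach that codon, but it does show that start-site choice on this mRNA depends on the accessibility of the first AUG and can be redirected downstream.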